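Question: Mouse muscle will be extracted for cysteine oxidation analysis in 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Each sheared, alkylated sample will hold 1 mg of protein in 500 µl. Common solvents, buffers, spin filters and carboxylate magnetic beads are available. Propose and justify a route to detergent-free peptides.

Model answer: The choice requires predicting how denatured material behaves in a mixed solvent. Properties of the folded molecule in water may not carry over, since unfolding exposes surfaces that stick together. Rejecting the beads because they repel SDS-coated protein, or because native albumin tolerates ethanol, would therefore discard a good method. Ethanol probably strips some detergent and deposits the protein as aggregates.

It is known empirically that ethanol-induced bead capture, SP3, retains about 90% or more from this buffer and tolerates the alkylating agent, so the pH needs no raising. Add each sample directly to 5 mg of drained beads, mix, and add 500 µl of ethanol. Shake, separate, and wash five times with 80% ethanol. Digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 by mass, then elute again and pool.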